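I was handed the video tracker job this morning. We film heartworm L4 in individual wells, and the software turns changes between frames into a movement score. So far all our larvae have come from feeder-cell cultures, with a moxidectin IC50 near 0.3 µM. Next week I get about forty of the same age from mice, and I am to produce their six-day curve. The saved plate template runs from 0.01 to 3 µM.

I doubt that template goes high enough. Cultured larvae wriggle convincingly while barely developing, and mouse-reared ones may take tens of micromolar to paralyse. A camera does not change that biology, so I could spend six days filming a flat line.

I need a ceiling at least 300 times our old IC50. I'll use vehicle, 0.3, 3, 10, 30, 60 and 100 µM, with five or six larvae each. First I'll film the strongest solutions in complete medium without worms, since crystals would lower exposure and might confuse the software. Vehicle wells get the highest solvent level, and I'll label doses nominal.

I also want cultured larvae alongside, to compare length and moulting. The size of the gap rests on little evidence, and movement scores may shift differently from outright paralysis, so I must measure it myself.

I'll classify each larva on day six and fit percentage immotile against concentration C as bottom + (top − bottom) × C/(IC50 + C). If no dose stops half, I'll write that the IC50 exceeds my highest usable dose.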